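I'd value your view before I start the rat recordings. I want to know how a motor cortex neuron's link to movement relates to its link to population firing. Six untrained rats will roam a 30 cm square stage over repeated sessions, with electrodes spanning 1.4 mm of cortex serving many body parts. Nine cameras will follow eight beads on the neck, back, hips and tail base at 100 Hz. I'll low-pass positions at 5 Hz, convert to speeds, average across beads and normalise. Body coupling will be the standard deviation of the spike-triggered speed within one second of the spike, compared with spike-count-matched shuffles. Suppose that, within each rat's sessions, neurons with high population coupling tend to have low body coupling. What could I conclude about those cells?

The obvious reading is that cells which follow the population closely are less tied to the rat's overall movement, while the more independent cells are more tied to it. Finding this within sessions matters, since the cells being compared share the same behaviour and recording conditions.

What could undo it is the single averaged speed. Might the highly coupled cells be sharply tuned to one body part or direction that disappears in the average? That would require the tracked parts to move largely independently, or their signals to cancel, and the loss would have to fall mainly on those cells.

But your beads all sit along the neck and trunk. When a rat walks, turns or rears, they mostly speed up and slow down together. You also convert to speed before averaging, so opposite directions cannot cancel, and a cell that fires for left turns still fires when speed rises. Taking the standard deviation of the triggered trace captures dips as well as peaks. An isolated neck movement would be diluted, but that is unlikely to create the whole trend. Fine paw, jaw and whisker movements are simply outside what these beads measure.

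So the straightforward reading holds. You could conclude that neurons more strongly coupled to local population firing tend to be more weakly coupled to gross body movement, as measured by neck and trunk speed.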